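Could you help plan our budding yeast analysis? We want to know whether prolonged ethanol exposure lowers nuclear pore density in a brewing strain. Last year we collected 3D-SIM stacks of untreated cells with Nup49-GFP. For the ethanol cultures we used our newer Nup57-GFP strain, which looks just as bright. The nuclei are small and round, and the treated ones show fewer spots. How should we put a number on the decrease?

First collect untreated Nup57-GFP cells, because your marker changed along with your treatment. In fission yeast, the choice of nucleoporin reproducibly shifts counts, even between equally bright partners. That evidence is limited and may not carry over to your species, so check it directly.

1. Image both strains untreated, together, over independent replicates. This gives the new baseline and the direction and size of any offset.
2. Repeat the exposure by splitting Nup57-GFP cultures into treated and untreated halves. Each experiment needs its own control, since even one marker's counts fluctuate.
3. Keep detection settings fixed, match cell cycle stages, and divide each count by the area of the spots' convex hull.
4. Divide every density by its experiment's untreated mean. Report these ratios across replicates. One minus the mean treated ratio is your fractional decrease.
5. Examine background-subtracted nuclear fluorescence per area in unreconstructed images. If it holds steady while spots decline, pores may be clustering.

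For confirmation, repeat the split with Nup49-GFP and see whether the two markers' ratios agree.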